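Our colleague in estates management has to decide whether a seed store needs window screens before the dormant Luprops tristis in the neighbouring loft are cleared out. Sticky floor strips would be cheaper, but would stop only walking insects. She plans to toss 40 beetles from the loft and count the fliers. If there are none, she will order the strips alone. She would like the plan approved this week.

The purchase should not rest on that count. Fully dormant L. tristis do not fly when tossed even though they are capable of flight, so the plan would probably choose floor strips for insects that can fly over them. From a wet tile, the same kind of beetle takes off en masse. Escape from wetness is the likely reason, though having longer to rouse could also explain it.

She should stand an earthen tile in a plastic tray, away from the sides, and half cover it with water so that an island remains. In a closed room, she should place 20 randomly collected beetles on it. A pilot will give takeoff times, from which she can fix a cutoff well beyond the slowest. She then records fliers and the total tested. Beetles that stay cannot be assumed flightless, and a complete blank calls for a check with active beetles, followed by dissection.

Takeoffs will show ability, without predicting how many will fly during the clearance. Approve the plan with the tile substituted, and budget for screens if beetles fly.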